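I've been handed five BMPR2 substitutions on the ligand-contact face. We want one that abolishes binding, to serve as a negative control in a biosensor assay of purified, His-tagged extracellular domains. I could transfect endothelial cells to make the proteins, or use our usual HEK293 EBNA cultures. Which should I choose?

A workhorse stock can write its own quirks into a result. One standard wheat deletion line retains markers that it supposedly lacks, and so misplaces them on the map. HEK293 EBNA, likewise, can make a faulty BMPR2 variant seem normal in signalling and surface expression, possibly by helping it fold.

That matters when a pass is taken as proof of normal function. I am only making protein and looking for a strong binding defect, and production cells are suitable for both.

I'll use HEK293 EBNA, purify the five domains alongside wild type, and compare binding at matched concentrations. A domain that purifies well and shows no binding will be our control.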